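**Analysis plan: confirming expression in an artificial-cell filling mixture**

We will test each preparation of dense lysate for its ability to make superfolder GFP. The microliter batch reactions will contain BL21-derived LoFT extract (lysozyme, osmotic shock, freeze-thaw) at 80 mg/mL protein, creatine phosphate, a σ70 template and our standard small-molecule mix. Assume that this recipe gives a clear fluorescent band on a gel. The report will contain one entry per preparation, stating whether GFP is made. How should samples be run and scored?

**Choice of conditions.** The nucleoside triphosphate (NTP) level matters when dense batch extract must give a high yield, or when its output is compared with that of dilute extract. At 80 mg/mL with creatine phosphate, standard NTPs give about a fifth of the dilute yield, and doubling them roughly triples the output. Our endpoint, however, is only the presence of GFP, and the band is taken to be clear with the standard recipe. A stronger band would produce the same entry in the report, so no NTP adjustment is needed.

**Procedure.**

1. We will confirm each preparation's final concentration as protein content, excluding RNA.
2. We will assemble reactions with the standard NTPs, namely 1.0 mM each of ATP and GTP and 0.67 mM each of CTP and UTP.
3. Each preparation will have a matched reaction without DNA, incubated for the same time at the same temperature.
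4. We will run equal volumes on SDS-PAGE without boiling, which preserves GFP fluorescence. The gel separates the product from the strong background fluorescence of dense extract.
5. Every gel will include purified superfolder GFP to mark the band position and confirm that imaging works.
6. We will image all lanes with the same settings.

**Scoring.** A preparation is positive when its template lane has a distinct fluorescent band at the position of the purified protein and its no-DNA lane lacks that band. A gel with no visible standard, or with a matching band in a no-DNA lane, will be repeated. A preparation with no band on a valid gel will be recorded as having no detectable expression.

**Reporting.** A positive entry establishes that the mixture makes GFP and carries no claim about its maximum output. We will proceed with the standard recipe and score every preparation by the presence of the band.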